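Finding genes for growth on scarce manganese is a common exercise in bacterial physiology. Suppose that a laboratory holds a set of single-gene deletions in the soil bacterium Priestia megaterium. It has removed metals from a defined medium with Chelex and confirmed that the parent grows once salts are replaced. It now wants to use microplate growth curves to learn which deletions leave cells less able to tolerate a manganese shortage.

The outcome depends chiefly on which salts go back. Replacing everything but manganese looks like a clean experiment, yet iron at only 1 µM can restore growth to a sensitive mutant. Substitution of iron in enzymes is a plausible cause. The effect is not known to be widespread, so each organism needs checking.

Prepare a base supplemented only with 1 mM MgCl₂ and 100 µM CaCl₂, leaving manganese, iron and zinc absent. Grow inocula overnight in it, then dilute them 1:100 into base alone, base with each metal singly at 1 µM, and base with all three. Try this first on the parent and, ideally, a known sensitive mutant.

Before cultures plateau, divide each mutant's blank-corrected density by the parent's in the same condition. Retain mutants whose ratio is low in the base and rises toward one with manganese, whether or not iron helps.

Poor growth in this base could reflect several shortages. To assign it to manganese, make the deletion in a strain lacking manganese importers and look for a stronger defect relative to that strain.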